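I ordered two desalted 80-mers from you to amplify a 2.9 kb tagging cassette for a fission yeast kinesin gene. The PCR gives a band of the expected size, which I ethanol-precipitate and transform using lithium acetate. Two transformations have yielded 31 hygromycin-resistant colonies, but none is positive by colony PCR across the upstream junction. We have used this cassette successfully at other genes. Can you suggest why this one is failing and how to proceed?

Most likely the cassette is integrating elsewhere. Targeting with short homology varies considerably between fission yeast loci, and an 80-mer leaves only about 60 bases of homology after the priming sequence, compared with the usual 80. Desalted long oligos also contain molecules truncated at the 5′ end, which shortens the arms further without visibly changing your band.

First, rule out a failed screen, which would also give 31 negatives. Using the same colony preparations, amplify across the insertion site with two flanking genomic primers, including a wild-type control and allowing enough extension for the extra 2.9 kb. A wild-type band in haploid transformants means the locus is untouched. A larger or missing band makes that clone worth checking at both junctions with purified DNA. Also check the oligo design: for a C-terminal tag, the forward arm should end just before the stop codon, in frame, and the reverse arm must be the reverse complement of downstream sequence.

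If the locus is untouched, I would move to arms of 300 to 500 bp, which usually improves targeting substantially. Amplify them from genomic DNA, join them to the cassette by overlap PCR or assembly, and transform at least 1 to 2 µg into about 10⁸ log-phase cells. PAGE-purified 100-mers involve less bench work, but are less dependable at a difficult locus.

Allow about 18 to 24 hours on YES before replica plating to hygromycin. Restreak candidates without selection and retest their resistance to eliminate unstable transformants, then screen with genomic primers lying outside the new arms.

If long arms also fail, the tag may be impairing the kinesin, particularly if it is the essential Cut7. Tag one copy in a diploid and dissect tetrads to test this, then try a flexible linker or the other terminus. Pick small colonies as well as large ones, since correctly tagged cells may grow more slowly.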